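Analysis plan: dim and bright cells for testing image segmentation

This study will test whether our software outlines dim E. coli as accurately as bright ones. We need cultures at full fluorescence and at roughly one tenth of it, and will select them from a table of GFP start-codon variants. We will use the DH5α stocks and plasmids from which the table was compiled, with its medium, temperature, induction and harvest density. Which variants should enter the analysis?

Variants will be selected directly from the table. We will divide each background-corrected entry by the ATG entry, take ATG as the bright sample, and take the codon closest to 0.1 as the dim sample.

Such a lookup becomes unreliable when values are applied to another gene or construct. Relative strengths vary among plasmid-borne GFP, RFP and lacZ in DH5α, and a noncanonical start with no detectable output in one can rank above GTG in another, even with upstream sequences held constant. That kind of transfer calls for fresh measurements on the target. Here the gene, plasmid, host and growth conditions are those that the table describes, so its values apply without a new codon panel or library.

Both cultures will be imaged at the same exposure. Software outlines will be compared with manual outlines drawn on phase-contrast images, scoring each cell as the area of overlap divided by the area of union. We will report the difference in mean score between dim and bright cultures, and will proceed with the two tabulated variants.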